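**Study guide: one change, two losses**

A hasty reader assumes that any antibody blocked by filling a gap in HIV's sugar coat must bind that gap. However, the mutation that restores the sugar at position 289 of one envelope protein also blocks antibodies to an adjoining site. The gap gets counted too often, and its neighbour is missed.

Similarly, the S94A mutation is used to separate the gene regulator YAP from its partner TEAD. It weakens association with a second partner, SRF, as well. In mammary cells, it can make TEAD look essential for responses that actually increase when TEAD is depleted.

Both tools disturb a region that serves more than one purpose.

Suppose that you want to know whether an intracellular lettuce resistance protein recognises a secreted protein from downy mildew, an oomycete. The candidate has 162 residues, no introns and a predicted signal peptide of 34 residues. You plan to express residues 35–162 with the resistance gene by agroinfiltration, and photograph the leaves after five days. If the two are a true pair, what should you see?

| Change | Intended loss | Additional loss | Misreading |
|---|---|---|---|
| Restored sugar | Access to the gap | Binding next door | The antibody targets the gap |
| S94A | TEAD binding | SRF association | TEAD is required |
| Deleting 34 residues | Secretion | Possibly stability or recognition | The candidate isn't recognised |

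You might see necrosis, but a true pair could also give faint yellowing or nothing.

**What is known:** Trimming a rust effector at an unusually distant predicted site can eliminate a response that survives with four more residues, probably because the prediction overshoots. Another effector can fail when left whole. The evidence is thin, so in an oomycete these are possibilities to test.

**What to do:** Clone the complete coding sequence and make versions starting at residues 1, 21, 26, 31 and 35, giving each truncation a start codon. Test all in one vector, with and without the resistance gene, alongside an established pair. Count repeatable necrosis that requires the resistance gene, even if only one version produces it.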